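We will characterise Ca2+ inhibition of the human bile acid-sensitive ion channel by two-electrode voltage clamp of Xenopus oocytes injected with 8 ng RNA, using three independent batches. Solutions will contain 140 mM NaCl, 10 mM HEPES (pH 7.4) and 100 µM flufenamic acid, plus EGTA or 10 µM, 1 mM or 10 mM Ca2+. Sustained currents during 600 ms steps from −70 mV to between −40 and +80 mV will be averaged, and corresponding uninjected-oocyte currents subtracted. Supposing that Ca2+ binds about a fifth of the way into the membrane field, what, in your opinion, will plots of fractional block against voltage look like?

Let's put a charge of two a fifth of the way into the field. We get an effective valence of 0.4, so the dissociation constant rises e-fold per roughly 64 mV as depolarisation pushes external Ca2+ out. From −40 to +80 mV, affinity weakens about six- to sevenfold.

Before drawing that, we should consider the oocyte's Ca2+-activated chloride channels, whose outward current could mimic relief of block. Flufenamic acid at 100 µM substantially inhibits them, sustained currents discount their transient component, and uninjected subtraction removes the shared remainder. We would need considerable extra Ca2+ entry specifically in injected cells, yet at millimolar Ca2+ the expressed channel is largely shut. A small residual at 10 mM is possible, but is unlikely to set the overall pattern.

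Now we write fractional block, relative to EGTA, as Ca2+ concentration divided by the sum of that concentration and the dissociation constant. Taking an illustrative 20 µM constant at 0 mV, we get roughly 11 µM at −40 mV and 70 µM at +80 mV. Block then falls from about 48% to 12% at 10 µM, falls from 99% to 93% at 1 mM, and stays above 99% at 10 mM.

So we expect block to decline gently and smoothly with depolarisation, most visibly at the concentration nearest half-block, probably 10 µM. The millimolar plots should lie high and nearly flat because the site is close to saturation. We should disregard points near the reversal potential, where we would be dividing two tiny currents.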